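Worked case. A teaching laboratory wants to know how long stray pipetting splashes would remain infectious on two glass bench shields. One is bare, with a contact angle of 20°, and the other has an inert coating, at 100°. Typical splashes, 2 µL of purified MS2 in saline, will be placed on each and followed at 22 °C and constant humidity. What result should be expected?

The same quantity will occupy different areas, producing different local loads. Because tightly packed virus remains infectious longer, this would confound an attempt to compare the materials apart from spreading.

This laboratory, however, is asking about splashes. A real splash also beads on one shield and flattens on the other, so spreading belongs in the answer, and identical drops are the right inoculum.

Expect longer survival on the coated shield, where the drop covers about 2.5 mm² against 12 mm² and leaves nearly five times as many infectious units per wetted area. Run the test as planned, reporting each survival time with its density, calculated as concentration × volume / footprint.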